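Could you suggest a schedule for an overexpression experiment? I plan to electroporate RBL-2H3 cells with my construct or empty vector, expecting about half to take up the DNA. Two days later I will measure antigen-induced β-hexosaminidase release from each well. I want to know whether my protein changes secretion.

Build in one day of G418, since an unselected well can hide a real effect. Confirm that both plasmids carry mammalian neomycin resistance, and electroporate at least twice your usual cell number. After 24 hours of recovery, give construct and control 0.6 mg/ml G418 for 24 hours. This takes the expressing fraction from about half to about nine in ten. Effects probably strengthen through loss of untransfected cells, though higher expression per cell may contribute. At 48 hours, assay equal numbers of viable survivors, including wells for spontaneous release.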